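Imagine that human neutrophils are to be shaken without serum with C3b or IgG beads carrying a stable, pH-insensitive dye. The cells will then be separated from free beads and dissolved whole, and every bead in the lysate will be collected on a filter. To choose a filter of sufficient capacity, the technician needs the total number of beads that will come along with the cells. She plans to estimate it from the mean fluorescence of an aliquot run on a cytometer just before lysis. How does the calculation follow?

Begin with what the detector receives. A cell with i beads inside and s beads on its surface gives a signal of a + b(i + s), where a is its own background and b is the brightness of one bead. Averaging over all cells gives M = A + b(I + S), with capitals denoting means.

This sum causes trouble when the question is uptake efficiency. Neutrophils in serum-free suspension leave a larger share of bound C3b beads outside than IgG beads, so equal values of M need not mean equal ingestion. Finding I/(I + S) requires quenching the external beads and measuring the fraction of background-subtracted mean fluorescence that survives.

Here the cells are dissolved whole and every bead goes to the filter. A surface bead takes up just as much capacity as an ingested one. The required quantity is I + S, which the ordinary reading already supplies: I + S = (M − A)/b. Quenching would remove beads that belong in the count.

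The working steps follow directly.

1. Run neutrophils that have received no beads to obtain A.
2. Run each bead preparation alone at the same settings, and take the background-corrected mean of single beads as its b.
3. Run the aliquot of separated cells, keeping signals within the detector's linear range. Include all neutrophils, with or without beads, when calculating M.
4. Calculate (M − A)/b for each coating to obtain the average number of beads carried per cell.
5. Count the cells going into lysis, and multiply that count by the average to obtain the total bead load.

Nothing in this result depends on how the beads divide between surface and interior, or on why they do so. The technician should use the unquenched mean as planned and choose a filter that accommodates the larger of the two totals.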